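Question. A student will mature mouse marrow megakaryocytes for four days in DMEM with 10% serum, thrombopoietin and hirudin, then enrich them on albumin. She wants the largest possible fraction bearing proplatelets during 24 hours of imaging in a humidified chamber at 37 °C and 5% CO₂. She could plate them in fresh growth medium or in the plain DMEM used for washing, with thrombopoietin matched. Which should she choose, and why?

Model answer. Deterioration on the microscope is the usual concern, but the chamber supplies incubator conditions for either choice.

The options differ in whether growth signals continue after growth has served its purpose. Where a cell's final act is confined to one cell cycle phase, continued stimulation can draw it away from that phase, so the richer medium may deliver less.

Here the stimulus is serum, and the final act is proplatelet formation, which occurs almost solely in G1. Fresh growth medium may therefore lower the fraction and lead her to underestimate her cells. Its hirudin might seem to decide the matter, since marrow cells usually require it in serum, but starvation can increase formation without it.

She should choose plain DMEM, which appears to arrest mature cells in G1. Having completed maturation in serum, she should wash the enriched cells gently and resuspend them at once in the warm, serum-free medium. Because findings differ between laboratories, she should first run both options on at least three independent preparations, confirming by viability and absolute counts that any higher percentage reflects more proplatelet-bearing cells.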